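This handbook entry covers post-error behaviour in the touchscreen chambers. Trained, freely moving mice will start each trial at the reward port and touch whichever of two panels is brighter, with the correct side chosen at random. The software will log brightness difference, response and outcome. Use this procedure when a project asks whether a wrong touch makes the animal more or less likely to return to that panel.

A single fit to the whole log could make a passing side preference look like a reaction to errors. Head-fixed male C57BL/6J mice turning wheels repeat errors in pooled data, probably because of disengaged episodes, yet with random sequences their engaged trials tend toward switching. Touchscreens are a different task, so treat this as a reason to check.

1. Build the predictors within sessions. For lags k = 1 to 7, win_k is the earlier choice (+1 right, −1 left) when rewarded and otherwise zero, and err_k is its counterpart for errors. This separates the two outcomes.

2. Fit logit P(right) = bias + brightness terms + Σ(a_k·win_k + b_k·err_k) for every mouse. This supplies the pooled reference, in which b_k below zero means switching.

3. Inspect the error weights and runs of errors. Level, positive weights or repetition that climbs during a run suggest side bias and call for a split.

4. Estimate engagement trial by trial, because a session intercept misses episodes inside a session. A GLM-HMM, or hidden Markov model with logistic choices in each state, is one usable method. Enter stimulus and bias, use several initialisations, and start at two states before comparing one to four on held-out sessions. Pooling stays reasonable if bias and engagement prove stable.

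5. Name engaged states from their steep psychometric curves, since naming them from error weights would be circular. Assign trials at posterior 0.8 and test adjacent cutoffs for sensitivity.

6. Refit by state, sorting current and past trials alike. Retain original lags so that distant trials do not become neighbours. Fewer errors per fit will mean less precision.

7. Run all of this on simulated state-switching mice without history effects, because excluding repetitive runs could produce switching unaided.

8. File the state-specific weights with the pooled weights, and record engaged switching as a finding only when it surpasses step 7.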